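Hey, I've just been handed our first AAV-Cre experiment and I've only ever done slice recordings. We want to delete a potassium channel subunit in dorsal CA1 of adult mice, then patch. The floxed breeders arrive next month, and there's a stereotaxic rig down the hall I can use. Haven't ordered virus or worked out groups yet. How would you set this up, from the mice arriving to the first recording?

I'd inject homozygous floxed littermates with Cre or control virus at 8 to 10 weeks and patch three to four weeks later. Allow about five months from arrival, or three more if the breeders are heterozygous. Genotype them, set up three or four pairs after quarantine, and use the wait for surgical approval and training.

Ask the supplier now whether homozygotes without Cre express the subunit at wild-type levels. Most floxed alleles are fine, but an insertion can disrupt splicing or transcription, leaving your controls already deficient. If nobody has checked, sequence the insertion junctions and compare hippocampal protein with wild types, ideally littermates, before building cohorts. Reduced expression calls for wild-type controls throughout, and absent expression means using another allele or viral knockdown.

Order AAV9 or AAV5 expressing GFP-Cre from a CaMKII promoter, plus a matched GFP-only control, and freeze small aliquots at -80°C. Choose hSyn if you want interneurons included. Plan on roughly six to eight mice per group, with sexes balanced, yourself blinded and cells nested within animals for analysis. Add a few Cre-injected wild types, since Cre itself can affect neurons.

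Practice with dye first, then pilot the virus at about 10^11 and 10^12 genome copies/mL, keeping the lowest dose that covers enough healthy cells. Under isoflurane, with warming and your approved analgesia, level the skull and aim 2.0 mm behind bregma, 1.5 mm lateral and about 1.4 mm below the skull surface. Inject 200 to 300 nL per side through a glass pipette at 50 to 100 nL/min, and wait five to ten minutes before withdrawing to limit backflow.

For intrinsic properties, sparse infection is a good alternative because uninfected neighbors give you controls in the same slice. Dense infection is better for field recordings and confirming protein loss. Either way, stain floxed pilot tissue at three and six weeks before fixing the recording date, as channel protein can linger well after deletion. Without a trustworthy antibody, use in situ hybridization against the floxed exon and measure the relevant current.

On the day, cut 300 µm slices, using NMDG recovery if your adult slices struggle, and patch green pyramidal cells away from the injection track. Nuclear GFP-Cre can be dim, so check it on your rig during the pilot, and include biocytin to confirm afterward which cells you recorded.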